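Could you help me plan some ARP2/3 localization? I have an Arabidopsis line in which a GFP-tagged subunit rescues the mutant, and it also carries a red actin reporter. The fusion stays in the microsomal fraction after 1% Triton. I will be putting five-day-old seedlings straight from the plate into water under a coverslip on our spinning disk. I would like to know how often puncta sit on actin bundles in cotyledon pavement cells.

Most people would start with two-color imaging of the cell cortex, and that is right here. ARP2/3 can go missing when aldehyde-fixed leaves are treated with detergent, even though it resists Triton in microsomes, which is why immunostaining calls for prior MBS crosslinking. Your seedlings are alive with intact membranes, so nothing can wash out and no crosslinker is needed.

Support the coverslip with spacers and image soon after mounting. Set exposures using single-color lines to check bleed-through and untagged seedlings to judge autofluorescence. Keep the laser power low, and record short time series with the two channels close together in time, since streaming moves puncta between frames.

Detect puncta with one fixed rule and count the fraction touching bundles. Compare that with randomly placed spots within the same cytoplasmic area, because the vacuole crowds everything into a thin layer. Treat each seedling as a replicate.

Report the result as association with actin. Contact with a bundle does not establish that the complex is nucleating filaments there.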